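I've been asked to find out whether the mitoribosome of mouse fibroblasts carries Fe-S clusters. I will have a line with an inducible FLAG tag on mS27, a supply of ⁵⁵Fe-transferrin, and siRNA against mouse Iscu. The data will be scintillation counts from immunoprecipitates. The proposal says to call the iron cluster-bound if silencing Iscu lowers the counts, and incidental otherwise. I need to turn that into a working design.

The word "otherwise" bothers me. Cells short of a core assembly factor accumulate iron, and in human HEK293 mitoribosome pull-downs the counts may go up despite real clusters. Labs disagree on this, and I can't assume it carries over to mouse cells, so I'll check it here.

I need a mitochondria-targeted FLAG-EGFP line for background, with both lines treated with and without Iscu siRNA. I'll start from a schedule used for human cells: transfection on days 0 and 3, ⁵⁵Fe-transferrin after the second round, 2 μg/ml doxycycline on day 4, and harvest on day 6. Then I'll pull down from lysed mitochondria-enriched fractions, count lysate as well as resin, and divide both by input protein. Blots will confirm the knockdown and show how much bait and partner protein I recover.

Could I just subtract the EGFP counts? That would cover iron aggregates settling with the resin, which is one possible explanation, but it would miss extra iron sticking to the ribosome itself. So the lysate counts matter.

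A fall in bait counts with steady background and recovery would let me keep the proposed test, because stray iron only adds signal. Flat or higher counts alongside higher lysate iron or background would tell me nothing about clusters. No change anywhere would leave me needing independent evidence.

For those last two outcomes, I'll order siRNAs against mS25 and bS18m, which ligate clusters in the human particle. Depleting both in HEK293 cells takes the signal to background without much change in cellular iron. It can also disrupt small-subunit assembly, so my claim would be about the particle and would leave the cysteines open.

If that double depletion brings my counts toward background with similar lysate ⁵⁵Fe, I'll report specific iron in the mouse particle. If it doesn't, I'll pursue spectroscopy before deciding.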